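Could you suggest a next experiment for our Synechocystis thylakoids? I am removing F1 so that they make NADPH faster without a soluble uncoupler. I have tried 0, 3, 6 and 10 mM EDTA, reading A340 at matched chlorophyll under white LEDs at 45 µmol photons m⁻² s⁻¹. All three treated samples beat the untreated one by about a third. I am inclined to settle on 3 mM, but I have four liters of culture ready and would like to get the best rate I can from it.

Hold off on choosing 3 mM. EDTA releases phycobilisomes as well as F1, so stronger treatment eases proton backpressure while leaving less antenna to catch your weak light. The two effects can cancel and flatten the curve. Strip thoroughly and then return purified phycobilisomes, and you can expect roughly twice the coupled rate.

1. Use part of your culture to prepare antennae. Lyse it in 0.8 M potassium phosphate, pH 7.0, at 20 °C, add 2% Triton X-100 for 30 minutes, and clarify. Run a 0.25–2 M sucrose step gradient at 150,000 × g for 16 hours, keeping the blue band between 0.75 and 1.0 M.

2. Quantify it in mg/mL: phycocyanin = (A615 − 0.474 × A652)/5.34, and allophycocyanin = (A652 − 0.208 × A615)/5.09.

3. Bring your thylakoids to 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Reserve unstripped controls. Give the rest 10 mM EDTA for an hour at 4 °C, then six 30-second sonications on ice at 50% duty.

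4. Wash twice (150,000 × g, one hour), switching permanently from EDTA to 10 mM MgCl₂.

5. Restore antennae to every sample, including controls, since isolation alone removes some. This is the decisive step. Each milliliter needs 5 µg chlorophyll and phycobilisomes supplying about 18 µg phycocyanin and 9 µg allophycocyanin. Leave for 20 minutes in darkness at room temperature, then pellet. Increase the addition until activity stops improving.

6. Read A340 at 30 °C against a dark sample, using 5 µg chlorophyll/mL, 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin (20 µM inhibits).

7. Run reconstituted controls with 2 mM ADP, with and without 5 µM FCCP. Adopt an EDTA dose that approaches the FCCP rate, and immunoblot for F1 and phycobiliproteins. A persistent gap suggests residual F1 or damage.

Your lower doses might also suffice once reconstituted. That is unsettled, so carry them along.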